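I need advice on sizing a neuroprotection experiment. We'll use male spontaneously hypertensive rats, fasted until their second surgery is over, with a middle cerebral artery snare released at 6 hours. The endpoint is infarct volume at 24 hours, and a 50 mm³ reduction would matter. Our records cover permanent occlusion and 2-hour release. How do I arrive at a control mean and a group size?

Glucose rising between surgeries would ordinarily worry me, but your rats won't be eating then.

What matters more is that your records cover early restoration and no restoration, and it's tempting to put late restoration between them. When the act of restoring can itself do damage, the result needn't lie between them at all. Borrowing those records could understate your control mean and misjudge its spread, and a useful drug might seem to fail because treated infarcts remained above the permanent figure.

That figure isn't a maximum. Although release at 2 to 4 hours gives about the same volume in this model, you should provisionally allow 1.5 times your permanent mean at 6 hours. The evidence is thin, laboratories disagree, and the cause isn't established, so check with a pilot of both conditions.

Start from an SD of 45 mm³. For 80 percent power at a two-sided 5 percent level, 16 × (45 / 50)² + 1 gives 14 rats per group before exclusions. Update that from the pilot, retain a permanent group, and judge the drug against vehicle animals released at 6 hours.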